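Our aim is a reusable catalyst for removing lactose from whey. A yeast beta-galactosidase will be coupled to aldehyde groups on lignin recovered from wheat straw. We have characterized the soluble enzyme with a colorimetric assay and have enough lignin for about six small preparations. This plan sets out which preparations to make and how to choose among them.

The lead preparation will carry about 1.5 mmol/g of aldehyde. Light activation would limit multipoint attachment, but it would also expose more lignin, whose hydrophobic surface is probably the greater threat to activity. Because this trend is not established for lactases, we will include 0.5 and 1.9 mmol/g, all at 5 mg protein per gram and one contact time. A fourth portion, treated with sodium borohydride before it meets the enzyme, will reveal background adsorption.

Selection will rest on activity per gram of washed solid, since disappearance from solution counts inactivated enzyme as a success. We will also record yield, (offered − supernatant activity) / offered activity, and recovery, the ratio of bound to free specific activity.

Should yield and background adsorption be high but recovery low, the remaining activated lignin will receive 10 mg/mL polyethyleneimine overnight at pH 10. Borohydride reduction, washing and one hour of binding in 10 mM phosphate at pH 8 will follow. We will test the best preparation for reuse, and abandon lignin if recovery stays negligible.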